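Why can a large effect produce a small number?

Melanoma cells digest a gelatin coating both directly underneath them and at a distance, probably by shedding protease. If mainly the distant digestion changes, counting every hole together makes a sharp, specific effect look mild.

An enzyme such as Akt can alter the few protein complexes that it holds while the rest stay intact. An assay of the whole stock then detects almost nothing. Each measurement buries its responsive portion.

Exercise

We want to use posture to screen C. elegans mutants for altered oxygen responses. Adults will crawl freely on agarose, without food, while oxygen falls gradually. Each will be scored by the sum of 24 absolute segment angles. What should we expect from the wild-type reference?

Solution

This score also lumps unlike things together, so it will understate any change that they don't share. Undulation and turning replace the two kinds of hole or complex, but tend to move oppositely, allowing outright cancellation. Wild type may appear barely responsive, and indistinguishable from a defective mutant.

Because total bending hides shifts between the modes, score both. Compute principal components of wild-type posture (eigenworms) and use them for every genotype. The first two reconstruct undulation, and what remains is turning. Sum each mode's absolute angles, since signed averages can also cancel. Then average each amplitude during forward movement, aligned to the oxygen change, or to calcium peaks if you add imaging.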